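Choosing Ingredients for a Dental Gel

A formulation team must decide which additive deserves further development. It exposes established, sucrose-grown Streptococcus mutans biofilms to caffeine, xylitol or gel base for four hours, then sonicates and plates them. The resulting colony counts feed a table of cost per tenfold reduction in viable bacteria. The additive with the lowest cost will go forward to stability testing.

Such a ranking can reward an additive for strengthening plaque. Both candidates can make biofilms withstand sonication, apparently by inducing a matrix-binding lectin, and a surviving clump registers as just one colony. Before calculating costs, sonicate biofilms from every condition for increasing times, such as 4, 8, 12 and 16 ten-second rounds. Measure microscopically what proportion of cell area remains in objects bigger than pairs. Find the shortest time that breaks up the most stubborn condition without harming control viability, repeat the counts with that time throughout, and build the table from those counts.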